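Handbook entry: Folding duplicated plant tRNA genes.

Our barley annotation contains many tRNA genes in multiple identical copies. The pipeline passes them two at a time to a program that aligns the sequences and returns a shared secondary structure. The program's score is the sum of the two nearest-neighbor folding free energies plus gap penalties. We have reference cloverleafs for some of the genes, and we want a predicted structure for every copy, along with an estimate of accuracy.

Most people would simply run the pipeline, and here that is correct.

1. Note how folds are scored. Grammars trained on diverged homologs can overpair identical inputs, apparently by reading conservation as pairing. This energy score gives conserved pairs no bonus.
2. Fold the copies as usual. Identical copies double every structure's energy, so the best single-sequence fold still wins.
3. Report sensitivity (correct/reference pairs) and positive predictive value (correct/predicted pairs), because missed pairs and false pairs are different errors.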